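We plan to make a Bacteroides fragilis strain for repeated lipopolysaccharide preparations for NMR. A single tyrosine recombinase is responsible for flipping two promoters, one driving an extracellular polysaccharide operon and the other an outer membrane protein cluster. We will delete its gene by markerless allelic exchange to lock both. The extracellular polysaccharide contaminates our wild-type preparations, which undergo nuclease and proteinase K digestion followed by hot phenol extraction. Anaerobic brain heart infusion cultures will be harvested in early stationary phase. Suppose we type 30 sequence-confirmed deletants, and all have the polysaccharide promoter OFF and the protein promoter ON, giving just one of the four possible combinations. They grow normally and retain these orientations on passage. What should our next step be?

You need a strain with the polysaccharide promoter locked OFF, and all 30 deletants have it. The question is whether getting only one combination signals a problem for your preparations.

Deleting the recombinase freezes whichever arrangement a cell had at the time. If most parental cells were OFF for the polysaccharide and ON for the proteins, or your deletants descend from a few integrants, this uniformity is unsurprising. A minority of producing cells could still have contaminated the wild-type material. The switches might instead be coupled, or other combinations might grow poorly, but neither would make your strain less useful. Normal growth and stable orientations also argue against a fitness problem or frequent flipping by another recombinase.

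Having the protein cluster ON should matter little, since proteinase K and hot phenol are there to remove protein. An effect on lipopolysaccharide structure is conceivable, but nothing you describe points to one, so I would not build the other combinations to look for it.

Your typing does only report the direction of a piece of DNA, whereas the spectrometer will see any sufficiently mobile carbohydrate in the tube. Leaky expression could leave a little extracellular polysaccharide, although a reversed promoter should cut production sharply. More plausibly, the separately controlled capsular polysaccharides of B. fragilis, or storage glucan, could enter the aqueous phase and contribute sugar signals. Those would have been in your wild-type extracts too, and would be a purification matter that choosing another deletant is unlikely to solve.

I would take one confirmed deletant, freeze a master stock and go ahead with your usual preparation from early stationary phase. Compare the first batch's proton spectrum with your wild-type material to confirm that the contaminant signals have gone and the lipopolysaccharide signals remain. I am confident that this is the right strain to proceed with, and reasonably sure that it will remove the contamination you identified.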